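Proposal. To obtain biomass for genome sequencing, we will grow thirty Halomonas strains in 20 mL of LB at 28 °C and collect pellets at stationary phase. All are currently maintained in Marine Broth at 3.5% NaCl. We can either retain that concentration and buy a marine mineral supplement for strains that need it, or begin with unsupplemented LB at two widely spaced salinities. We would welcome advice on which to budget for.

Review. The first route assumes that holding one concentration constant removes it as an explanation for failure. When the rest of a medium is replaced, however, the amount required may itself change. Attention then goes to the omitted ingredients, while the supposedly controlled variable goes unexamined.

In your case, a strain that won't grow at 3.5% would be labelled mineral-dependent. You might pay for an unnecessary supplement, and publish that unsupported label with the genome.

Please budget for the second route. Halomonas often requires more NaCl in LB than in Marine Broth, and about three quarters of failures at low matched salt are overcome simply by using 8%. The loss of the marine medium's other salts lowers total salinity and may contribute, but the mechanism is unknown.

Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with a 20 g version as the fallback. Include Marine Broth viability controls, give frozen inocula 14 days, and confirm growth by subculture. Strains that fail at 8%, 2% and your present 3.5% can be harvested from Marine Broth.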